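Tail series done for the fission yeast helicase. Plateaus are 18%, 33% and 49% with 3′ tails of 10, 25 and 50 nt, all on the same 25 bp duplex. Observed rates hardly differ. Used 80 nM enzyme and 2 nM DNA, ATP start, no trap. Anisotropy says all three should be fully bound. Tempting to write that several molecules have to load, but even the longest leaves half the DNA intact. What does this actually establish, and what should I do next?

It establishes that longer tails increase the fraction unwound under these conditions. Loading several molecules is plausible, but one molecule binding more productively could do the same. Saturated anisotropy gives neither stoichiometry nor productive occupancy, and similar observed rates could reflect a shared slow step or enzyme decay. Without a trap, the plateaus also aren't single-turnover amplitudes.

I'd explain the plateau first, beginning with mixing order. For each tail, preincubate enzyme with ATP and magnesium for five minutes and start with DNA, alongside a matched ATP start. Meeting ATP first can raise a plateau substantially, possibly by activating the enzyme or avoiding unproductive binding, though your helicase may not respond.

If the plateau stays low, suspect reannealing and repeat with about 20 nM unlabelled capture oligo added at the start. Separately, add fresh enzyme or ATP at the plateau. A response to enzyme suggests inactivation or sequestration, so try BSA or a lower temperature, while a response to ATP calls for a regenerating system. If nothing helps, check the annealed substrate on a native gel and your 100% standard.

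Then measure single-turnover amplitudes for each tail across roughly 5 to 300 nM enzyme, preloading it on DNA and adding a protein trap such as excess oligo(dT) with the ATP. Confirm that the trap blocks unwinding when added first. Measure stoichiometry separately, with DNA well above the dissociation constant. Unwinding that lags behind binding and tracks loading of a second molecule would support your model.

For now, I'd write, "In multiple-turnover reactions started with ATP, longer 3′ tails increased the extent of unwinding with little effect on the observed rate."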